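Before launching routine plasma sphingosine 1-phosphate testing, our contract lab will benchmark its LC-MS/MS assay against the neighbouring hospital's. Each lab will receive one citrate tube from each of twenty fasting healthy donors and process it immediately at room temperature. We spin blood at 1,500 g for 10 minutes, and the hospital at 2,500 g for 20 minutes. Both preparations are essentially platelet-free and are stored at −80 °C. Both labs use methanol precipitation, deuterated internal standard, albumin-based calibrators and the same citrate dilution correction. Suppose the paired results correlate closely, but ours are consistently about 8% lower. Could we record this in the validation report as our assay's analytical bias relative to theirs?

An analytical bias is a difference between measurements of the same material, so the first step is to ask whether the two plasmas contain the same amount of S1P. Pairing removes donor variation, and the anticoagulant, dilution correction and storage are shared. Methanol would extract S1P from any residual platelets, but both preparations are essentially free of them, and carryover after the gentler spin would make the contract lab read higher. Differences in calibrator stocks or endogenous S1P in the albumin could produce an offset, but that would properly count as analytical.

This leaves centrifugation, during which blood cells remain active. Erythrocytes continually export S1P to albumin and HDL at room temperature, and citrate does not stop them. Platelets also hold a large store, some of which can be released under mechanical stress. The hospital's spin gives ten more minutes of cell contact and packs the cells harder. Anything released stays in the plasma after the cells are removed, so a low final platelet count cannot exclude it.

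The amount required is small. At a plasma concentration of roughly 0.7 µM, 8% is under 60 nM, only a few percent of the cellular store in the same blood. Whether these spins differ by that much is unknown, but the expected direction matches the result, although labs' findings differ on whether a longer, harder spin raises plasma S1P. A similar proportional release in each donor would also preserve the close correlation.

The 8% should therefore not be recorded as analytical bias, because there is a real risk that some or all of it arose before extraction. Plasma from each donor should instead be prepared by one protocol, then split and frozen for both labs to assay. The difference between those aliquots can be reported as relative analytical bias.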